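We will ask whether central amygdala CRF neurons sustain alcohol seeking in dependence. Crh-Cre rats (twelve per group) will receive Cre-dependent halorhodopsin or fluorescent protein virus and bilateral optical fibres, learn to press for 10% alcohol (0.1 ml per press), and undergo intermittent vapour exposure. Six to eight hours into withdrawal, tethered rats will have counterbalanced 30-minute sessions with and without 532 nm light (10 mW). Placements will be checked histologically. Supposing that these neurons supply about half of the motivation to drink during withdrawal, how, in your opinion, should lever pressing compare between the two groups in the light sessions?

Let's start with what a press buys. We get about 8 mg of ethanol from 0.1 ml of 10% alcohol, or 0.02 g/kg in a 400 g rat. A dependent rat might make roughly 40 to 60 presses in half an hour, taking about 5 ml and 1 g/kg. Satiety may flatten the top of that range, so pressing needn't track motivation exactly, but we have plenty of room to see a fall.

Could we simply be making the rats worse at pressing? If each press and drink takes around five seconds, 50 rewards occupy about four of our 30 minutes. Even a rat moving at half speed could collect them all, so the impairment would have to be severe to halve the total. That is unlikely from silencing one population in the central amygdala. Tethering and visible light are shared with the fluorescent protein group, and normal reward collection times would reassure us about movement.

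Next, we consider the light's physical effects. If it is continuous, 10 mW could warm nearby tissue by roughly one or two degrees, but our controls receive the same heat, and their laser-off sessions reveal any effect. Halorhodopsin inhibition can also fade over minutes, and we won't reach every CRF neuron. Both would shrink the difference, although rats usually do much of their drinking early, when inhibition is strongest.

So we should expect clearly fewer presses in the halorhodopsin group under light, approaching half the control level if silencing is effective. As a rough illustration, that means 25 to 35 presses against about 50. Controls should stay near their own laser-off rate, and the two groups should look alike without light. That group-by-light interaction is our evidence that these neurons sustain drinking during withdrawal.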